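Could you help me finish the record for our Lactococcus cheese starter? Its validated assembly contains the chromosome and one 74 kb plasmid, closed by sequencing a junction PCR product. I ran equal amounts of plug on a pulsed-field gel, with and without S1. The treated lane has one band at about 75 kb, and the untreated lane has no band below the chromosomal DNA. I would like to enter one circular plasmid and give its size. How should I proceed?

The usual approach is to count the S1 bands and size them against linear markers, and its weakness is that one band can contain two plasmids. That is a particular worry when a band occupies the same position with and without S1. A circle released from the well may then have landed on a plasmid that was already migrating.

Your untreated lane has no plasmid band, so there is nothing of that kind for an opened circle to hide behind. You can read the gel in the ordinary way. A band that appears only after S1 is what a retained circle gives when it is linearized.

Estimate its length from the flanking linear markers, and record that beside the assembled length. Your values agree within the precision of the gel. With a gel alone, two circles of similar size would remain possible, but your validated assembly supports the count, and the sequenced junction supports circularity.

Go ahead and enter "one circular plasmid of 74 kb, consistent with S1-PFGE." This record needs no further experiments.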